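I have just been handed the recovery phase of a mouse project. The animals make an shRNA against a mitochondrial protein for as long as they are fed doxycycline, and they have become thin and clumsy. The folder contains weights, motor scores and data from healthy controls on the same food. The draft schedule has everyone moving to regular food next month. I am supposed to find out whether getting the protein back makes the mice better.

Doxycycline inhibits mitochondrial translation, so these scores come from animals carrying two possible burdens. Regular food would remove both. My controls may shrug off a dose that hurts deficient mice, which means even a convincing genotype × withdrawal result would leave me unable to credit the protein.

I therefore need to return the protein without touching the food. That takes a cDNA the shRNA cannot recognize, an AAV that reaches the right cells, and a dose pilot. I want close to normal expression, and I must watch for overshoot in the heart.

Then I will randomize performance-matched mice to that vector or an empty one, all still medicated, and follow them for roughly twelve weeks. The scheduled diet switch becomes a comparison arm. I need baseline, early and final tissue samples, because improvement ahead of the protein would suggest drug relief. If the vector fails, I will look at delivery, toxicity and neuron loss before concluding anything.

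Could this worry be unfounded here? It could, since other groups' findings conflict. I will check by feeding doxycycline to mice made deficient without it.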